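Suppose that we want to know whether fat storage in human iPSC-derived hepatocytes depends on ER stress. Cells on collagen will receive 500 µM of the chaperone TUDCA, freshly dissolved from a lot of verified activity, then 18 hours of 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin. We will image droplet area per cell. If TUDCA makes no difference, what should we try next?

A spoiled reagent is the usual suspect, but this one is fresh and verified. Consider instead that we are blocking one route to an outcome while driving that outcome hard by other means. An inhibitor of that route can remove only what the route contributes, so the more signal arises without it, the less impressive even perfect inhibition looks.

Here thapsigargin supplies the added stress, but the fatty acids alone can give over half the final lipid. That accounts for part of the difficulty. The combined stress may also exceed what the chaperone can relieve, though this is untested. We could thus dismiss ER stress in cells where it does contribute.

The next thing to change is the palmitate. At 200 µM it can completely mask a TUDCA rescue that is visible at 0–50 µM. Run 0, 50, 100 and 200 µM, with the lowest two as primary comparisons, and keep oleate at 25 µM, since thapsigargin alone yields little lipid. At every level, test with and without thapsigargin, each with and without TUDCA pretreatment.

Call lipid per cell F with fatty acids alone, S with thapsigargin added, and R with TUDCA as well. The stressor's share is (S − F)/S, and the fraction of that share rescued is (S − R)/(S − F). Find the lowest load at which S clearly exceeds F, and confirm rescue there in independent experiments.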